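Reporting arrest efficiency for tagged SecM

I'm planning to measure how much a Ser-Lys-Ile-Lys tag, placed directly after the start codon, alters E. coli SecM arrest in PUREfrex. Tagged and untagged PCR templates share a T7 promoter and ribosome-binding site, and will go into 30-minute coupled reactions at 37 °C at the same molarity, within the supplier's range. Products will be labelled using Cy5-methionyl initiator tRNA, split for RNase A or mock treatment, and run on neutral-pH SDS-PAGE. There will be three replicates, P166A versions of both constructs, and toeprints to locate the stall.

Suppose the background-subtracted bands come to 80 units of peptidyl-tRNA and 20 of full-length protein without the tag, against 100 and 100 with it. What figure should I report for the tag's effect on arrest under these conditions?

Each labelled chain carries a single Cy5 at its N-terminus, so band intensity counts molecules regardless of their length. Arrest efficiency is therefore the peptidyl-tRNA signal divided by the sum of peptidyl-tRNA and full-length protein. Without the tag, that is 80/(80 + 20), or 80%. With the tag, it is 100/(100 + 100), or 50%.

The tagged reaction made twice as much product, which is plausible because the codons just after the start can strongly affect expression. That explains why its arrested band is stronger, at 100 against 80, even though a smaller share of its chains is arrested. Could the extra translation itself have lowered the fraction by saturating arrest? That would require a limiting factor needed for stalling, but each SecM chain stalls its own ribosome from within the exit tunnel. There is no separate arrest factor to use up, so dividing by total product is the appropriate way to handle the difference in yield.

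Your controls cover the band assignments. Neutral-pH gels preserve the peptidyl-tRNA linkage, RNase A should collapse that band to the shorter peptide, P166A should largely abolish it, and the toeprints will show whether both constructs stall at the same codon. Calculate the fraction separately for each replicate from the mock-treated lanes, and give the means and standard deviations, with a confidence interval for the difference.

Report that the tag lowered the arrested fraction from 80% to 50% after 30 minutes at 37 °C in PUREfrex, a fall of 30 percentage points, or 37.5% in relative terms. Give the twofold increase in total labelled product as a separate result.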